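When two functions occupy one structure, removing either can harm the other and make the first look indispensable. Deleting a suspected regulatory stretch of DNA, for example, may also delete signals that end transcription. RNA then runs into a neighbouring gene, possibly changing its expression and making the missing stretch look like its regulator.

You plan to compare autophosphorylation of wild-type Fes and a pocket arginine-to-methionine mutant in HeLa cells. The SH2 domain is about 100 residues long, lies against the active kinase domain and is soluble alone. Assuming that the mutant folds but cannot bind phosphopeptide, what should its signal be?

The cases match in logic, though not in mechanism.

| Part | DNA | Fes |
|---|---|---|
| Alteration | Deletion | Arginine replacement |
| Intended loss | Regulation | Ligand binding |
| Also at risk | Stop signals | Activating contact |
| Readout | Neighbour's expression | Autophosphorylation |

Either loss could lower the signal, so blaming binding alone may overstate its role.

For this particular mutant, expect little or no signal, with the reason unsettled. Although folded, its SH2 domain has a perturbed activating surface even when no ligand is present. Before interpreting such a result, overlay ligand-free ¹H-¹⁵N HSQC spectra of wild-type and mutant domains recorded under identical conditions, and locate the changed residues on the active structure. Changes restricted to the pocket support a selective defect. Changes at the interface don't prove a weaker contact, but mean that this mutant alone cannot establish a need for binding.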